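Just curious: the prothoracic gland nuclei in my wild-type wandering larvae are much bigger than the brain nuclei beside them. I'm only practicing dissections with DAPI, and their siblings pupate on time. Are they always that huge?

Yes, that's normal for wandering larvae. Prothoracic gland cells endocycle, copying their DNA without dividing, and reach about 64C by late third instar. Most brain cells beside them are diploid with tiny nuclei, so the contrast is striking. The gland nuclei start out smaller and grow through larval life, and those extra genome copies support the ecdysone production that triggers pupariation.

The size difference makes a handy guide while you practice:

- The prothoracic gland forms the two lateral lobes of the ring gland and has its largest nuclei.
- The corpus allatum sits between those lobes at the top of the ring, as a compact cluster of smaller nuclei.
- The corpora cardiaca lie at the base and also have small nuclei.
- Stray salivary gland and fat body have big nuclei too, so check that your tissue encircles the aorta just in front of and between the brain lobes.

For pictures, set the DAPI exposure on the gland and check for saturation, then take a separate exposure for the brain if needed. A short z-stack helps, since a single plane cuts nuclei at different heights and exaggerates their variation. Leaving the mouth hooks attached until mounting gives you something to hold without touching the gland.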